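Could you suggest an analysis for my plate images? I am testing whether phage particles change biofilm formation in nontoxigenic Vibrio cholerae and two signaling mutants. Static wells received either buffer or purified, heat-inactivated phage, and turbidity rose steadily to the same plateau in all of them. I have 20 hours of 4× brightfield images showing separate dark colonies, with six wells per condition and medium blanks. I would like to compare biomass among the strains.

Ordinary thresholding suits this experiment. Dark objects can overstate mutant biofilm when extensive lysis drives matrix-deficient cells into large aggregates. Your phage was inactivated and your cultures grew steadily, so that cause is absent, and you need no upper size cutoff calibrated on an infected matrix-null strain.

Invert the images, correct the background, blur lightly, and apply one threshold that captures faint colonies while leaving the blanks empty. Remove specks, then sum inverted intensity within the mask, keeping the large colonies. Compare strains and treatments using wells as replicates.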